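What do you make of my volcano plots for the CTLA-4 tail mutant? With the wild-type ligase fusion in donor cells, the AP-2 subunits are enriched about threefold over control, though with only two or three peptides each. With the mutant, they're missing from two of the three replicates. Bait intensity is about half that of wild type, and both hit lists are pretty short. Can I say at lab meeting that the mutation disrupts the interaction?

Not yet. The result fits disruption, but AP-2 is barely detected with wild type, so halving the bait could push it below detection with no change in binding. The short hit lists suggest that both samples have low signal.

At lab meeting, I'd say, "AP-2 is modestly enriched with wild type and detected less consistently with the mutant, but lower bait recovery prevents a firm comparison." Show individual donor intensities with missing values marked, because imputation can drive a volcano plot.

Then I'd do the following:

1. Compare AP-2 relative to bait in the replicate where both constructs gave values. A similar ratio favors a detection problem, although one pair is only a hint.
2. Check input blots and total CTLA-4 staining to distinguish lower expression from poorer recovery, and sort for matched expression if needed.
3. Repeat with three to five times more cells and a longer biotin pulse in at least three paired donors. Expanded primary T cells can label poorly with a brief 50 µM pulse, so if you used one, first check by blot whether 500 µM for 2 or 16 hours helps with your ligase. Ask the core about targeted PRM for AP-2, which may work on leftover digests, or DIA for broader coverage.
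4. Measure antibody internalization at 37°C against a 4°C control. Losing AP-2 binding should slow uptake and raise the surface fraction, making this your quickest independent evidence.

Even a clean labeling difference shows altered proximity, so a claim about binding itself would need something like a tail peptide pulldown.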